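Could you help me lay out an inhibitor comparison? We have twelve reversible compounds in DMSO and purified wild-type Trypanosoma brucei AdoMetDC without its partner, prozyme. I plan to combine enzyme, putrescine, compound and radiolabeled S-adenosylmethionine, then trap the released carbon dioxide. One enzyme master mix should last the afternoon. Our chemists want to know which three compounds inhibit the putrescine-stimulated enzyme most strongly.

Bring the enzyme to full activity before you measure inhibition. This protein reportedly gets there after 2 h at 37°C with putrescine, while the same wait without putrescine does not alter its rate. With your plan, you could be testing incompletely stimulated enzyme, and any gain during the afternoon would make later compounds look weaker against an early control.

1. Make up 50 mM HEPES pH 7.2, 50 mM NaCl, 4 mM DTT, 0.25 mg/mL bovine serum albumin and 0.005% (w/v) Nonidet P-40, and add enzyme to 20–40 µM.

2. Divide the mix. Give one portion 4 mM putrescine and the other an equal volume of buffer, so that every run shows how much stimulation you achieved.

3. Hold both at 37°C for 2 h. Stagger the batches so that each is the same age when used.

4. Pilot your DMSO concentration, since solvent changes the conditions. Compare briefly warmed enzyme with 2 h enzyme, with and without putrescine, in short assays well below Km. If the wait adds nothing with putrescine, you can omit it. If the basal rate drops, shorten it.

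5. For the ranking, add each compound dilution or matched DMSO after the preincubation, and allow the same contact time throughout. This keeps two hours of compound exposure out of the comparison.

6. Start every reaction with the same substrate concentration, and stop it while product formation is still linear.

7. Divide each rate by that of the putrescine-containing solvent control from its own batch, and fit the dose-response curves. With this much enzyme, potent compounds can be depleted by binding, so treat IC50 values near half the active enzyme concentration as unresolved.

Send the chemists the three best compounds from these matched batches, together with any that tie with them.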